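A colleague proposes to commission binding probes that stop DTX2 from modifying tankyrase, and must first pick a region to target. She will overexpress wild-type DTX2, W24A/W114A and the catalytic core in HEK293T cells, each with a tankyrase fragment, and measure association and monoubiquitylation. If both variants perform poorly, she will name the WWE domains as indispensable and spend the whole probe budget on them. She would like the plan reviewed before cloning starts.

The customary approach is to damage a domain, test the bare enzyme core, and take two failures as proof that the domain is needed. Its flaw is that neither construct simply lacks that domain. In this very system, W24A/W114A binds less than wild type and does not induce modification, and the core, residues 384-622, does not bind. Even so, DTX2 with both WWE domains deleted binds and monoubiquitylates the fragment. Her rule would commit the budget on a false premise.

I recommend these revisions.

1. Add a deletion of residues 1-175, leaving 176-622. This matters most. It retains roughly 200 proline-rich residues that the core lacks, and their loss is the likely reason the core fails.
2. Express wild type, point mutant, deletion and empty vector together at two or three doses. Include the inactive RING mutant C412A/C415A.
3. Quantify soluble DTX2 and compare samples with matching levels, so that extra protein cannot disguise a weak construct.
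4. Measure association by co-immunoprecipitation. Measure modification independently with a tagged-ubiquitin pull-down blotted for tankyrase.
5. Judge both readouts against empty vector. If the deletion works at matching levels, record the remainder as sufficient in this assay. If it needs higher levels or fails in her hands, she should not call the domains dispensable, and should verify folding before calling them required.

An active deletion would not rule out the WWE domains as a target. They bind tankyrase in isolation, and intact DTX2 may use them. The deletion's activity is also known only under overexpression, with native DTX2 still in the cells. Whether a probe against any region blocks the whole protein must be tested directly.

She should add 176-622, include the proline-rich and catalytic regions among her candidate targets, and fund the probes that inhibit full-length DTX2 in a small pilot.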